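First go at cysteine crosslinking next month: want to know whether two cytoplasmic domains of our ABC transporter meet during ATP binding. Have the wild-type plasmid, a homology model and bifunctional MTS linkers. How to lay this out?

I'd put one cysteine in each domain, crosslink in membranes with and without ATP, and read the result by Western blot. Start cloning now, as that is the slow part.

- Prepare the background. Replace native cysteines with serine or alanine, using gene synthesis if there are many. If that kills activity, remove only the exposed ones.
- Choose four to six pairs. Look for exposed positions with beta carbons about 6 to 12 Å apart in an ATP-bound model and well separated without ATP. For nucleotide-binding domains, try beside Walker A and the opposing signature motif, sparing catalytic residues.
- Make the single mutants and one distant pair as controls, and check that all constructs remain active.
- Set the state. Use DTT-free membranes or inside-out vesicles at about 1 mg/mL, pH 7.4. Compare apyrase-treated, 5 mM MgADP and 5 mM MgATP samples, using a Walker B glutamate-to-glutamine mutant or AMP-PNP to separate binding from hydrolysis.
- Crosslink with short, medium and long linkers, freshly diluted from dry DMSO. Start at 50 µM for 10 minutes on ice, alongside a DMSO control.
- Stop with 20 mM NEM and run nonreducing gels without boiling. A duplicate treated with excess DTT should lose the crosslinked band.

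Domains on separate subunits give a dimer band. Within one chain the shift can be small, so consider coexpressing the halves or inserting a TEV site between them. In a homodimer, single cysteines can link to their own copies, making those controls especially important.

Convincing evidence is faster crosslinking with ATP that requires both cysteines. Take promising pairs through a time course from 15 seconds to 10 minutes, since long incubations trap rare encounters and hide differences.

If nothing links, try room temperature and check accessibility with a fluorescent maleimide. If everything links, lower the dose or use copper phenanthroline, which demands closer contact.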